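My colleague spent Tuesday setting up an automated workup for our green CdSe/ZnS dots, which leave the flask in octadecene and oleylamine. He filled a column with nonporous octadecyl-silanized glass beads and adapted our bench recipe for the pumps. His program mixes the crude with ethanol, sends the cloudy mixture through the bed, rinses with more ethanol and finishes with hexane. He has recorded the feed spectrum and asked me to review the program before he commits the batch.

Change the loading solvent to methanol. Ethanol produces clumps that a centrifuge could collect, but they do not stick to beads by themselves. What retains dots is their own oil, which coats the hydrophobic glass when the surrounding solvent does not mix with it. Confirm this by shaking crude, beads and methanol under ultraviolet light and looking for fluorescent beads. After loading, wash with about 2 VE of methanol, where VE is the volume that clears 99.5% of a dye pulse. Only then apply about 0.5 VE of ethanol, watching for leakage, and elute with hexane.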